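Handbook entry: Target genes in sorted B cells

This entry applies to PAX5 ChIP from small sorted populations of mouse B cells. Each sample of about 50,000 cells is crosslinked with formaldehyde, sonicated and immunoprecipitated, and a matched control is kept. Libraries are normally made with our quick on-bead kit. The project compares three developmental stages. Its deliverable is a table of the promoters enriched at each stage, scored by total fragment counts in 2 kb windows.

Counting in 2 kb windows makes no use of strand-specific end positions. On-bead Tn5 tagmentation can favor longer inserts and put both strands' 5′ ends on both sides of a site, so locating sites from those ends calls for adapter ligation. Here enriched regions suffice.

1. Tagment on the beads as usual, because it suits scarce cells.
2. Prepare every stage identically, because Tn5's sequence preference affects apparent occupancy.
3. Count both strands together and compare with the control, because promoter enrichment does not depend on strand separation.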